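Read hastily, a yeast binding map can suggest that a protein has left DNA when it hasn't. Cutting by an enzyme attached to the protein is divided by cutting by free enzyme, and a mutation can boost the latter. A change in the reference gets credited to the target.

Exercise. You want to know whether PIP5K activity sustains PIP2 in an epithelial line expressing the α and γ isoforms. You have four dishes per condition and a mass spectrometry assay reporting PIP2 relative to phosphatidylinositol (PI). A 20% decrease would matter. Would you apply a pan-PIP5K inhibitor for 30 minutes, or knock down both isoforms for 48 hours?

Solution. Both designs trust a denominator that the treatment might alter, and changes shared by top and bottom cancel. Knockdown corresponds to the mutation, and PI to the free enzyme, although PI is known to move the other way: double knockdown can lower it in viable cells. Real PIP2 loss could then pass for compensation.

The yeast map can be rescued with another reference, but substitutes here may be too noisy. At a 20% coefficient of variation, you would need about 16 dishes per group, so four would probably leave the result undetermined.

Choose the inhibitor. Titrate into the micromolar range, verify stable PI against its internal standard in identically seeded dishes, and confirm with a second compound.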